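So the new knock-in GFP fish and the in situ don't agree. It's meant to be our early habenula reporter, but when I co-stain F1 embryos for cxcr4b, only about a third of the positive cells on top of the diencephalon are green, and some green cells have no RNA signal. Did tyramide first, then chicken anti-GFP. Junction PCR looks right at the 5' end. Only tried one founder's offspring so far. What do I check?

Check where the mismatched cells sit first, because the reporter may be fine. Early cxcr4b also labels cells in the pineal complex, so it isn't a clean habenular reference, especially before about 32 hpf. Green cells without RNA may simply be older, since GFP outlasts transient cxcr4b expression.

The quickest test is HCR for gfp, the targeted gene and otx5, plus cxcr4b if that isn't your target, at about 28, 36 and 48 hpf. Score single confocal sections with DAPI. If the non-green cells are pineal and gfp RNA follows the host gene, carry on. If cxcr4b is the host, the two RNAs should agree everywhere, and gfp RNA without protein suggests a lag or poor staining.

Staining loss is my next suspect, as proteinase K, peroxide and hot hybridisation can all weaken GFP detection. Compare counts with live and antibody-only siblings. If those have more green cells, shorten the digestion or stay with HCR.

If gfp and host RNA really disagree, suspect the allele. Sequence both junctions and check for backbone, concatemers and extra copies, which a 5' PCR won't exclude. F1s shouldn't be genetically mosaic, but inserts can variegate. Outcross, confirm that GFP segregates with the junction, and compare a second founder. Keep some siblings to 4 dpf too, when any persisting GFP in axons to the interpeduncular nucleus would support habenular identity.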